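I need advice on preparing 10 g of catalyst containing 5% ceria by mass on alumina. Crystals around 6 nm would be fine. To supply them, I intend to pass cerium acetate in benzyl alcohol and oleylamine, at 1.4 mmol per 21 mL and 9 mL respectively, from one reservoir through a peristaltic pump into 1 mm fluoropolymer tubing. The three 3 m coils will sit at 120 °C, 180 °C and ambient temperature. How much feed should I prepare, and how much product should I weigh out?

The single reservoir is what catches my eye. That cerium mixture plugs the coils when it is the only feed, so preparing enough of it will not ensure that you collect enough ceria. Supply water from a second reservoir. It boils on the way through, and the tubing stays clear.

Dry the acetate hydrate for 10 minutes at 130 °C, then stir 4.9 mmol with 73.5 mL of benzyl alcohol and 31.5 mL of oleylamine. Deliver this at 2 mL/min to an unheated T-fitting, with water entering at 1.5 mL/min. Fasten the outlet into a vented receiver behind a shield in your hood. Wash the particles three times with ethanol and cyclohexane, and dry them under vacuum without heat.

A little over 50 minutes of pumping gives roughly 0.8 g of powder. Around 20% of this product is water, organics and carbonate, so measure its oxide fraction by thermogravimetry and divide your required 0.50 g by that fraction. Weigh out the resulting amount, about 0.63 g, and deposit it on 9.5 g of alumina.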